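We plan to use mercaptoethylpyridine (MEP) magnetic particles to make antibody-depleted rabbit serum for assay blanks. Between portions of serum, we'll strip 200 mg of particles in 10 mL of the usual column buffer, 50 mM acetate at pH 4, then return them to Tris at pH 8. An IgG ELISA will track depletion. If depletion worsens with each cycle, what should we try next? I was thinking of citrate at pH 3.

Reuse depends on emptying the adsorbent, and you would be doing that with one soak in a liquid intended to run through a bed. A soak removes only the share that partitions into the liquid, and that share shrinks as the suspension thickens. Whatever remains occupies sites in the next round.

At your 20 mg/mL, over four fifths of the antibody could survive each strip. The particles would seem worn out when they were merely still loaded.

I would try stronger acetate before lower pH. Even 100 mM citrate at pH 3 may bring no improvement, whereas 0.5 M acetate at pH 4 can remove about three quarters in one step and around nine tenths in two. The explanation is probably some combination of buffer capacity and salt weakening the binding. More contaminating protein comes off as well, which matters only if you keep the antibody.

Make the buffer from roughly 0.08 M sodium acetate and 0.42 M acetic acid, and adjust it to pH 4. Resuspend fully at 20 mg/mL, mix for ten minutes, and repeat with fresh buffer. Then wash in 50 mM Tris-HCl without added salt until the pH is back to 8. Because reports from other labs disagree, first compare weak and strong strips on aliquots. If retained antibody is the trouble, the strong strip should contain more IgG and improve the next depletion.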